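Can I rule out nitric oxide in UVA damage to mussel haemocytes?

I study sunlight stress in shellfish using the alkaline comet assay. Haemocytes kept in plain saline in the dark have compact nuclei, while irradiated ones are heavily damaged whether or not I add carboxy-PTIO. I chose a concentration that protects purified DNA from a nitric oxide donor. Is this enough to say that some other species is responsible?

Not yet. You need haemocytes kept dark with carboxy-PTIO, matching your concentration, embedding, incubation time and temperature. A compound that shields purified DNA can itself damage DNA in living cells, concealing any protection. In lymphocytes, this one can push visual comet scores to around 60% unaided. That evidence is narrow, and it looks benign or protective in some other systems, so test your mussels. If the new slides exceed your dark saline baseline, find a harmless dose that still protects purified DNA, or change scavengers. Meanwhile, nitric oxide remains a candidate.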